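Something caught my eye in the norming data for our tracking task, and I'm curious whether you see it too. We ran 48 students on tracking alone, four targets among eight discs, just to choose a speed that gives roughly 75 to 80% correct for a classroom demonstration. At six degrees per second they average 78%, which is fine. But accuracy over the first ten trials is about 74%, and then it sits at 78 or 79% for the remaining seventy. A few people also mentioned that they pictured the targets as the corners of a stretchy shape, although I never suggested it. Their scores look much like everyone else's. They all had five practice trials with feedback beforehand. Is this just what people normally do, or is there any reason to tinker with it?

Yes, that's what people normally do, and I'd leave the task as it is. A rise of four or five points followed by a flat stretch is an ordinary warm-up. Five practice trials teach people the rules, but it takes a few more to get used to the motion and settle on where to look. The steady performance over the remaining seventy trials is reassuring, since it shows little sign of further learning or fatigue. Those first ten trials lower your overall mean by only about half a point, so you'd choose the same speed with or without them.

The stretchy shape is a well-known strategy. Yantis described it in 1992 as grouping the targets into a deforming virtual polygon, and people often discover it for themselves. Similar scores aren't surprising either, because others may do the same without mentioning it, and a handful of volunteers' reports wouldn't reveal a modest benefit anyway.

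Keep six degrees per second for the demonstration. If the class only does ten trials or so, expect an average nearer 74%, which will make the point just as well. If you'd like them to start at the plateau, or plan to compare two conditions, give about fifteen practice trials so that the first condition isn't at a disadvantage.

If you show it on a projector, remember that speed in degrees depends on image size and viewing distance. Set it for a seat in the middle of the room, and expect some variation between the front and back rows. It's also worth asking the students how they did it before you mention the shape, as some will probably have found it, and it makes a good opening for a discussion of perceptual grouping.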